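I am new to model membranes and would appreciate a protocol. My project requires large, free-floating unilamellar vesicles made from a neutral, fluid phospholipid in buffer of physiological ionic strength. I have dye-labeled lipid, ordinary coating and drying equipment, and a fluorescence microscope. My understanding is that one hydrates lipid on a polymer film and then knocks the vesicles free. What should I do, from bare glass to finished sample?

Your outline suits low-salt buffer, in which vesicles close into separate spheres. With around 150 mM NaCl, they still become large, but remain on the film as crowded hemispheres, and knocking brings them away in dense clusters. The remedy is to grow fewer of them and release them with a mild flow.

Begin by plasma cleaning the glass and spin coating it with 5% polyvinyl alcohol of molecular weight near 145,000. Give it half an hour at 50°C to dry.

Take particular care to keep the lipid sparse and uniform. For a circle 22 mm across, spread 5 µl of a 1 mg/ml solution. For another size, multiply the area in cm² by 1.3 and divide by the concentration in mg/ml to get microliters.

Leave the film under vacuum for a minimum of two hours, then cover it with 1 ml of buffer for roughly an hour. Room temperature is fine for DOPC. Look at the surface, then raise the focus a few micrometers to learn whether you have packed domes or distinct spheres.

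The harvest is the other critical moment. Hold a pipette tip just above the film and gently move 200 µl of buffer up and down. Do not tap at any stage. With a cut tip, carry the suspension to a chamber that has had five minutes with 3 mg/ml beta-casein, which stops vesicles from rupturing on glass.

You should now see solitary vesicles of about 10–100 µm with no visible flaws. Respond to clusters with less lipid and fewer jolts, and to small or tubule-filled vesicles with gentler handling. Sonication causes such damage within seconds, and electroformation in saline releases few vesicles, so neither is a good shortcut.

This advice comes from qualitative observation of DOPC. With another lipid, try tapping and pipetting side by side and count the single, clustered and damaged vesicles.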